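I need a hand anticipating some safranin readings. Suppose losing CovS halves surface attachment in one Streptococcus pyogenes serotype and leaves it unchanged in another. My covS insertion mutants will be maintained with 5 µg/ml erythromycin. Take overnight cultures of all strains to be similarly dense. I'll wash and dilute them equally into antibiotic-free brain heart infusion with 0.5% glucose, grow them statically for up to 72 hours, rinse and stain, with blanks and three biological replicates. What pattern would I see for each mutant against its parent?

Safranin reports the material left on the surface after rinsing, so it will follow attachment provided that the strains grow comparably and the mutants remain mutant.

Poor growth could lower staining and imitate an attachment defect. To create a twofold difference alone, it would have to cut the available biomass by something like half. The overnight cultures reach similar densities, even with the mutants under selection, and washing and equal dilution remove the erythromycin and match the inocula. In rich medium with glucose, all strains should reach an acid-limited plateau within roughly the first day. A modest difference in growth rate could affect a very early reading, but is unlikely to produce or hide a twofold difference later.

Loss of the insertion is also conceivable, because a plasmid integrated by a single crossover can excise once selection is removed. Revertants would need to make up a substantial share of the population to blur the result. A typical dilution of 1:20 to 1:100 allows only about four to seven doublings before the plateau, and an unfed culture adds few more over 72 hours. Excision is rare, and the inoculum has been kept under selection, so revertants should remain a small minority even with some growth or attachment advantage.

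The expected pattern is therefore the straightforward one. In the serotype where CovS supports attachment, the mutant should give roughly half the blank-subtracted safranin signal of its parent. In the other serotype, the mutant and parent should stain about equally. Absolute readings may differ between serotypes and may level off or fall as the cultures age, so each mutant should be compared with its own parent at the same time point.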